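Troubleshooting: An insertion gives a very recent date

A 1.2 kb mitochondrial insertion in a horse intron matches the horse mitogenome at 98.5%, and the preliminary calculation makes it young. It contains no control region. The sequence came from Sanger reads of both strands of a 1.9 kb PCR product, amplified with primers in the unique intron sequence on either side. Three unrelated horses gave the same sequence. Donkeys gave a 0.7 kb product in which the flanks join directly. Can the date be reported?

Both primers sit in nuclear flanks, so these bases were read from the insertion itself. High identity is suspect when it comes from an assembly, where abundant mitochondrial reads can apparently replace an old insertion's bases and make it look severalfold younger. That calls for comparing identities across independent assemblies. Here, mitochondrial reads had no way in, the horses agree, and donkeys have the empty site. Accept the 98.5% and date the insertion as usual. Report a range, noting that it probably arose after horses and donkeys separated.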